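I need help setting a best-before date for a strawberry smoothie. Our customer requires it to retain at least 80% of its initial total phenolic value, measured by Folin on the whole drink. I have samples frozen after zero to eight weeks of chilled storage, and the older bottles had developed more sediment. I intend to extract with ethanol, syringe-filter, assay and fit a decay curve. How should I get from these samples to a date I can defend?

Move the filtration to after the colour reaction, because your date depends on what you allow to react. Fruit particles can retain reactive compounds even after solvent extraction. Removing them first may lower a Folin value by a quarter or so, which is comparable to your entire permitted decline. If that share changes with storage, your curve will confuse it with decay. High-speed centrifugation is no remedy, since it also discards the particles.

1. Thaw and mix each sample thoroughly, including its sediment. Sonicate 2 mL with 8 mL of ethanol for 30 minutes.
2. Make two dilutions, resuspending immediately before each transfer.
3. Take the cloudy aliquots through your full Folin incubation, starting them at intervals long enough to allow for filtering.
4. Filter each through 0.22 μm Nylon 66 and read straight away at 760 nm. Do the same with standards, reagent blanks and sample blanks lacking colour reagent.
5. Convert to gallic acid equivalents using dilution factor × (blank-corrected absorbance − intercept) / slope, counting the fivefold extraction. Check that the dilutions agree and that reacted standards read the same with and without filtration.
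6. Plot 100 × stored value / initial value against time. Fit a curve that suits the data, and set the limit where its lower confidence bound reaches 80%, without going beyond your eight weeks.

The size of the particle effect is uncertain for strawberry. Split the first, middle and last extracts, assay them in both orders, and calculate 100 × (1 − result clarified before / result clarified after). If this shortfall is negligible at every age, you can filter first in future. Otherwise, keep reacting first, and do not substitute a fixed correction.

Tell the customer that ascorbate loss also lowers Folin values. Your microbiological and sensory limits may require an earlier date.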